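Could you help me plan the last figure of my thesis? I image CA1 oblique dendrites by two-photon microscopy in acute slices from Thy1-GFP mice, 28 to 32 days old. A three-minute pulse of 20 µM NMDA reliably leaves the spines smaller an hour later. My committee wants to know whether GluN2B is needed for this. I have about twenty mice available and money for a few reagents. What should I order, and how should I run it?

Order conantokin-G, because the site your antagonist occupies matters more than anything else here. Shrinkage begins with agonist binding to GluN2B and needs its cytoplasmic tail, but it does not need ion flow. Conantokin-G competes at the glutamate site and so interrupts that signal. The familiar Ro 25-6981 binds the amino-terminal domain and can halve the synaptic response while leaving shrinkage untouched, which would lead you to dismiss GluN2B wrongly. Ifenprodil shares its site and may mislead you too.

1. Assign eight or nine mice per group, adjusting for the variance you already see.
2. Soak slices in 2 µM conantokin-G or vehicle for 40 minutes before recording, and keep the treatment present to the end.
3. Follow about 15 spines on several dendritic segments, collecting stacks every 4 minutes for a 30-minute baseline.
4. Give your usual NMDA pulse and image for another hour.
5. Integrate each spine's fluorescence, subtract background and correct for overall brightness changes. Divide by the baseline mean to obtain F/F₀. Reject experiments whose fitted baseline drifts more than 7%, since drift can rival this small effect.
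6. Compare groups at 50–60 minutes, using one value per mouse. Expect the peptide to remove most of the loss.

If the spines still shrink, test your peptide on field potentials isolated with 0.3 mM magnesium, 1 µM glycine, 20 µM NBQX and 100 µM picrotoxin. An active batch should remove about two-thirds of the response.

If funds allow, add D-APV, which should prevent shrinkage, and MK-801, which should spare it. Protection by MK-801 would suggest that your preparation needs ion flow, making allosteric drugs worth considering.

In your thesis, note that conantokin-G also inhibits receptors containing both GluN2A and GluN2B, and that its selectivity is only partly known. Deleting GluN2B would provide firmer confirmation.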